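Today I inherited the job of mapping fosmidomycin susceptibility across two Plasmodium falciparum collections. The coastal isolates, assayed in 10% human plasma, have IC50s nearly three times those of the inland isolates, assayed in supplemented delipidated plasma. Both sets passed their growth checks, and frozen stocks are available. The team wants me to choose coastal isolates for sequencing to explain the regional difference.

My regional difference could be entirely medium. Even 10% plasma feeds drug-blocked parasites a protective lipid, probably geranylgeraniol, and stripping lipids cuts the IC50 to around a third. Growth checks miss this because untreated parasites make their own isoprenoids. That factor is too uncertain to use as a correction, so I'll retest both collections together in donor-matched whole and delipidated plasma, then compare regions within each medium. Only a persisting gap justifies sequencing. Even then, salvage could contribute, since neither delipidation nor switching to lipid-rich albumin abolishes it.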